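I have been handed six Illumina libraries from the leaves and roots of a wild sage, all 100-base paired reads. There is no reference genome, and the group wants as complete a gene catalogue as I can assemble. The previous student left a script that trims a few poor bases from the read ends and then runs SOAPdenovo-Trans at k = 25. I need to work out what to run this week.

That script pairs the wrong trimming with its assembler. Gentle trimming gives Trinity or Trans-ABySS slightly better completeness, but with SOAPdenovo-Trans at k = 25 it could cost me about half the conserved genes BUSCO would otherwise find. Leftover errors or adapters probably disrupt the graph, though that is unproven.

So the assembler decision comes first. I will correct the raw reads with Rcorrector and make lightly trimmed Trinity my default. For SOAPdenovo-Trans, correction alone is insufficient, so I will follow it with Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. If nearly a quarter of the reads go, I will let them go.

On those strictly filtered reads I will also try k = 21 and multiple k-mers, since either can equal or beat Trinity for completeness. Multiple k-mers may sacrifice some contiguity and accuracy.

Q15 is only a starting point, so I will assemble the same libraries under both trimming regimes with my chosen program and compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back.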